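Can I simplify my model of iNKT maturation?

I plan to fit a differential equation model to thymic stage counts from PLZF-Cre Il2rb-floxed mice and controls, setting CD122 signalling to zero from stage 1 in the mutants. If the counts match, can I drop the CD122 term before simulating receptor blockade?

You would predict that blockade is harmless using cells that still had the receptor. This cross deletes late and incompletely, leaves some CD122, and gives normal counts, whereas germline loss sharply depletes iNKT cells.

Have CD122 stained at stages 0 to 3. For each expressing stage, replace your zero with a receptor level of (mutant intensity − background) / (matched control intensity − background). Matching counts support tolerance only of that measured loss. Keep the CD122 term, and treat complete blockade as outside the range your data constrain.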